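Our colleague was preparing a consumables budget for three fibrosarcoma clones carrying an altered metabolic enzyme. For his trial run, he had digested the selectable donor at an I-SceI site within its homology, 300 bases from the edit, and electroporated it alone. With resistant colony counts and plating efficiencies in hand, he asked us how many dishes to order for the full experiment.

Scaling up from those counts is customary, but it budgets for pre-cut donor, which can yield threefold fewer colonies and no targeted clones. He should deliver circular donor with nuclear-localized I-SceI and move the site about 1 kb from the edit, since nearby edits are often lost. The evidence is narrow, so he should repeat the pilot with total DNA matched. Dishes then equal 3 / (colonies per dish × targeted fraction × edit retention). Assuming 100 colonies, one per thousand targeted and two thirds retention, he needs roughly 45, plus a generous reserve.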